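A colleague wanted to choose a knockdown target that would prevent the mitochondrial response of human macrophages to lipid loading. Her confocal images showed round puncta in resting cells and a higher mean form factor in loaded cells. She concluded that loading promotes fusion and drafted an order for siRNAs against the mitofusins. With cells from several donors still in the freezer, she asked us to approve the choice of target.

The order should wait until she knows whether the mitochondria became larger or smaller. Her choice assumes that a higher form factor means fusion. That score, perimeter²/(4π × area), is 1 for a circle, so round puncta have almost no room to fall. One that pinches into two equal touching circles reaches 2. She could therefore be targeting the fusion machinery in cells whose mitochondria are dividing.

She should reach the decision as follows.

1. Confirm that resting cells score near 1. If they do, the increase shows only a loss of circularity.
2. Open the raw images of high-scoring objects and look for smooth tubules, buds, dumbbells and clusters. Details below roughly 200–250 nm may be hidden. Aspect ratio will not settle the matter, since all these shapes can raise it.
3. Obtain sizes by transmission electron microscopy, using resting and loaded cells fixed at the confocal time point. This is the deciding step. Begin with 100–150 profiles per condition across several donors, and record the maximum Feret diameter, the longest distance across each profile.
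4. Compare the full distributions and each donor's mean. A thin section can cut a long tubule into a small circle, so individual profiles prove little.
5. Read size alongside shape. Longer profiles with continuous tubules support elongation and make the mitofusins reasonable targets. Smaller profiles support fragmentation and point toward a fission protein such as DRP1.
6. If profiles shrink, look for depolarization, mitochondria within autophagic vacuoles, greater autophagic flux and lower mitochondrial mass, using citrate synthase activity or mitochondrial DNA copy number. These would make associated mitophagy more plausible.
7. Word the proposal accordingly. She can say "less circular" now, and "consistent with fragmentation" if sizes fall. Telling faster fission from slower fusion requires live imaging.

Her present images leave both choices of target open.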